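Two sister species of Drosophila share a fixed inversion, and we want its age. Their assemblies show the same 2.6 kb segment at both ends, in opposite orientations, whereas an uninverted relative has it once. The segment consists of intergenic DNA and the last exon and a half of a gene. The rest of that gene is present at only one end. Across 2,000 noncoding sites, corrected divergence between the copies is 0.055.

One copy starts partway through an exon and continues into intergenic DNA, as expected when repair copies an arbitrary segment. Divergence overestimates an inversion's age when the break separates older tandem duplicates, which typically leaves a complete gene at each end. That would call for dating from the carrier species. This fragment supports staggered breaks, so the ordinary clock follows.

1. The two DNA strands are cut at offset positions.
2. The chromosome segment flips, and repair fills in the overhangs. Two identical copies therefore arise together with the inversion.
3. Over time T, each copy accumulates rT substitutions per site, where r is the neutral rate per lineage.
4. Their divergence is K = 2rT, so T = K/(2r).

With the Drosophila rate of about 0.011 per site per million years, T = 0.055/0.022, or 2.5 million years. Report this as the inversion's age, with uncertainty from both K and r. As usual, it assumes no gene conversion and should fall between the sisters' common ancestor and their split from the nearest noncarrier.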